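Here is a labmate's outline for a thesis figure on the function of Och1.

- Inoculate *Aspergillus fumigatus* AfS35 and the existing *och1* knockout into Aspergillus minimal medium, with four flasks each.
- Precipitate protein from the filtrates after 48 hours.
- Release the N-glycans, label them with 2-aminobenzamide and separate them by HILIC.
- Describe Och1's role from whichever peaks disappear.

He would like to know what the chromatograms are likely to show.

Every flask in this outline contains minimal medium, and AfS35 does not show its Och1-dependent N-glycans in that medium. Expect the main core glycans in both strains, with no Och1-dependent peaks to distinguish them. Four replicates would simply repeat the misleading impression that the enzyme does nothing.

In Sabouraud broth, the parent's secreted proteins carry additional glycans that are lost on deleting *och1* and regained on restoring it. Weaker expression in minimal medium is the likely reason, given that a constitutive promoter brings out at least some of them there.

The essential revision is to run a Sabouraud series next to the planned one. Dissolve 40 g glucose, 5 g pancreatic casein digest and 5 g peptone per litre and set the pH to 5.6. Don't substitute minimal medium with a little peptone added, since the media differ in several respects and the effect is known only for the complete broth. Extend both series to three days at 37 °C, copying the conditions that work before trying a shorter incubation.

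Two controls belong in the figure. One is uninoculated broth, precipitated and labelled like the samples, which marks peaks contributed by the medium. The other is the knockout complemented from *gpdA*, which should give taller Och1-dependent peaks than the parent. Start each culture's glycan release from an equal mass of protein. Mark a peak as requiring Och1 only if it appears in parent and complemented strain and in neither knockout nor blank.

Should parent and knockout unexpectedly match in both media, the question stays open. Extra peaks in the *gpdA* strain would support only an effect at high expression, and if it has none, other media are the next thing to try.

Build the figure with a panel for each medium, and describe Och1's contribution from the Sabouraud panel.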